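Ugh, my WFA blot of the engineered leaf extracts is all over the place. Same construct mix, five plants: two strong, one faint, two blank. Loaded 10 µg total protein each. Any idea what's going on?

My best bet is uneven expression between plants, assuming these were agroinfiltrated. Leaf age, plant condition and infiltration coverage can easily produce that spread.

Check the membrane with Ponceau, then blot the same extracts for your target protein or a transferase tag.

1. If Ponceau is even and expression tracks WFA, it's the plants or infiltration. Use matched plants at four to five weeks old, infiltrate the same leaf positions, and swirl the mix between plants. Use each strain at OD600 0.3 to 0.5, include p19, and harvest together on day five.
2. If the blank lanes have weak or smeared Rubisco, suspect loading, transfer or degradation. Rerun them, and if necessary extract again on ice with protease inhibitors and 2% PVPP.
3. If the target protein is even but WFA varies, suspect patchy transferase expression or GalNAc trimming by plant hexosaminidases. Restreak the transferase strain and compare harvests on days three and five.

Next time, pool discs from two or three leaves per plant, and run one of your strong extracts and an empty vector control on every blot. Avoid blocking with milk, whose glycans interfere with lectins. Adding a GFP strain lets you sample only tissue that is expressing. If the scatter persists, put the transferases on one T-DNA.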